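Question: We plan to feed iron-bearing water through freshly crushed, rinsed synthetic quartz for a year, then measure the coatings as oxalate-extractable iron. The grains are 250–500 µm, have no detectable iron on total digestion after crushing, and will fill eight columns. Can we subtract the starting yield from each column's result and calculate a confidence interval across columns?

Best answer: Yes. A processed baseline does invite caution, because one with its own activity hides effects. An inactivated nerve blocker in flies, for instance, can slightly mimic the active one, possibly through residual activity.

Freshly crushed basalt can out-yield weathered basalt, probably because leaching removes easily dissolved surfaces, so that subtraction can turn negative. But this requires the starting grains to contain the element being measured. Your digestion excludes that, and fresh faces cannot release iron they lack.

Extract starting and final grains identically, with the usual reagent blanks. Subtract the starting yield, and report the mean gain in oxalate-extractable iron with its interval across the eight columns.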